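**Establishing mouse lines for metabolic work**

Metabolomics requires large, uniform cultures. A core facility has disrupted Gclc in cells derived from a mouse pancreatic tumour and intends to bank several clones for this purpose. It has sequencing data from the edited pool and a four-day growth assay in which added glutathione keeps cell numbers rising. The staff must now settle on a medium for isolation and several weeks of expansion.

Use 3 mM reduced glutathione together with 100 µM β-mercaptoethanol throughout isolation and expansion. Freshly dissolve 0.92 mg of glutathione in water for each millilitre of medium, and add 55 mM β-mercaptoethanol stock at 1:550. Retain small, late colonies, then confirm them by sequencing and immunoblotting.

The four-day assay is a poor guide, because glutathione alone can sustain early growth yet yield almost no colonies. Unedited neighbours also help knockouts within a pool. Ferroptosis protection is no substitute, since GCLC-null pancreatic cancer cells die mainly by apoptosis, and glutathione ethyl ester may fail to restore their glutathione. Even in the working medium, expect the intracellular pool to remain depleted.

The evidence covers only two pancreatic cancer lines, and other laboratories' results are mixed, so test the recipe in these mouse cells. Seed 1,000–3,000 knockout cells per 60 mm dish and compare candidate media with the combination at days 10 and 17. Also withdraw the supplements for 96 hours. If lipid peroxides rise and 10 µM vitamin E rescues survival, add ferroptosis protection.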